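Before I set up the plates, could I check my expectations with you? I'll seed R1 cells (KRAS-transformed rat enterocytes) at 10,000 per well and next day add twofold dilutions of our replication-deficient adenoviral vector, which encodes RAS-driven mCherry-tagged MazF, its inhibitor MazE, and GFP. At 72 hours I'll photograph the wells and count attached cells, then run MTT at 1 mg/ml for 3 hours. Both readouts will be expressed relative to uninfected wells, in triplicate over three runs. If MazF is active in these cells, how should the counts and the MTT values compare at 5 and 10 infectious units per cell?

The effect begins with vector entry. Nominally, 5 and 10 infectious units per cell both reach nearly every cell, but entry into rat cells may be less efficient than in the titration line, which GFP will reveal. Doubling the dose should increase both coverage and copy number. Active MazF then cleaves RNA, suppressing protein synthesis and causing arrest and death.

The vector or mCherry could also reduce cell numbers, and uninfected wells cannot separate that contribution. However, these are modest doses of a non-replicating vector, and fluorescent proteins are usually well tolerated. Their effects should be small beside substantial MazF killing, although a matched vector lacking active MazF would be needed for formal attribution.

Dead cells detach and leave the count, and they also contribute little formazan. Arrested cells remain countable and may still reduce MTT, so the assays could diverge if metabolism per survivor changed greatly. By 72 hours, however, cell loss and missed divisions should dominate both measurements. Crowded control wells may give less formazan per cell, making relative MTT values somewhat higher, while attached but dying cells would shift them lower. Neither effect is likely to erase a large decline.

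Counts and MTT values should therefore fall together, both clearly below uninfected levels at 5 units per cell and lower still at 10, unless killing is already near its maximum. Their percentages should broadly agree without being identical. The photographs should show sparser, rounded cells, helping to distinguish death from arrest alone.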